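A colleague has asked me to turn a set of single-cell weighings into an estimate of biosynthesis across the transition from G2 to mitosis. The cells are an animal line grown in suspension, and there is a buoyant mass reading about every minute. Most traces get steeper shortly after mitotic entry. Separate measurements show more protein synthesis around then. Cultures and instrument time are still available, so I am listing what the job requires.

Simply fitting these traces could make me report solute uptake as new biomass. Mitotic cells swell, perhaps by importing ions, and a few tenths of a percent of added mass noticeably steepens such a short stretch. Higher translation doesn't rule that out.

What I need most is a second set of weighings with swelling blocked. I'll run vehicle against EIPA, beginning at 10 µM, supplied continuously from one to four hours before mitosis. Volume must confirm suppression, G2 growth must hold, and my entry marker must work without swelling.

For every cell, I'll divide the mass-normalised slope of the first 15 mitotic minutes by that of the last 30 G2 minutes. The gap between group means estimates the swelling-associated part.

That reading requires EIPA to spare translation, so both groups get ten-minute O-propargyl-puromycin pulses, with prophase normalised to G2. If translation is steady, the inhibited rate is my better proxy. If it declines, I have no clean separation. The approach rests on little evidence and EIPA has other effects, so I'll word the conclusion cautiously.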